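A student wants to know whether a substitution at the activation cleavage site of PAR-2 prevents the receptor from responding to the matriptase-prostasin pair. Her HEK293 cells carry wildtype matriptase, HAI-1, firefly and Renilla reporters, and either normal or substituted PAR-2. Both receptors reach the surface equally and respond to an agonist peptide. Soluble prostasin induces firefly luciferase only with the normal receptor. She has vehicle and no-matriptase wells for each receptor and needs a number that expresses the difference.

A hasty comparison of raw firefly counts would confuse receptor function with transfection efficiency and background. Firefly light is roughly the amount of transfected material multiplied by pathway activity. Renilla tracks the first factor, so R = firefly/Renilla isolates the second.

Some activity arises without matriptase. For each receptor and treatment, therefore, calculate F = R(with matriptase)/R(without matriptase). The effect of adding prostasin is then I = F(prostasin)/F(vehicle), and a value near one means no induction.

Could the stimulus itself produce a false negative? That happens with zymogen-locked matriptase, such as R614Q, which can stay silent with soluble prostasin yet signal with coexpressed, membrane-anchored prostasin. Here the substitution is in the receptor. The matriptase is wildtype in both arms and responds to soluble prostasin, so her design is suitable.

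She should compare I across independent transfections. Since the substituted receptor reaches the surface and responds to peptide, its loss of induction supports the ordinary reading that this response needs an intact PAR-2 cleavage site.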